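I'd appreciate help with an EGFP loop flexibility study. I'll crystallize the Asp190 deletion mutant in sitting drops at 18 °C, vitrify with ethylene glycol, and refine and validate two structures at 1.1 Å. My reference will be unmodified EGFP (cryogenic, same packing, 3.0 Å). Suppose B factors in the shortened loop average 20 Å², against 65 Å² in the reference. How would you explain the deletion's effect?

A loop's B factors reflect its own motion and disorder, but also the disorder of the whole crystal and the way the model was refined. The question is therefore how much of your 45 Å² gap would appear even if the loop were unchanged. As rough figures, structures at 1.1 Å commonly average 10 to 20 Å² overall, while those at 3.0 Å often average 50 to 90 Å². That baseline difference could account for your entire result. A loop at 20 Å² could even be relatively mobile in the mutant, while one at 65 Å² is ordinary in the reference.

Matching the packing and cryogenic temperature removes other confounders, but doesn't equalize lattice order, and a second mutant structure leaves the reference just as limited. Refinement adds to the mismatch. At 1.1 Å you can fit individual anisotropic B factors, whereas at 3.0 Å they are tightly restrained or grouped and absorb coordinate errors. Nor does better diffraction itself show that the deletion stiffened the loop, since crystal size, cryoprotection and data collection can all change resolution.

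I would not attribute the drop to the deletion. The likeliest explanation is the overall difference in crystal order and resolution, and I would expect the barrel core to show a similar drop. Compare the loop with the core within each structure, using equivalent main-chain atoms and ratios or Z-scores, with any TLS contribution included. Even a difference that survives this would only be suggestive against a 3.0 Å model. The better comparison is unmodified EGFP at similar resolution and in the same packing, either a suitable deposited structure or your own, refined by the same protocol. Your structures will show the shortened loop's conformation and contacts in detail, but its change in flexibility remains undetermined without that comparison or a solution measurement such as NMR relaxation.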